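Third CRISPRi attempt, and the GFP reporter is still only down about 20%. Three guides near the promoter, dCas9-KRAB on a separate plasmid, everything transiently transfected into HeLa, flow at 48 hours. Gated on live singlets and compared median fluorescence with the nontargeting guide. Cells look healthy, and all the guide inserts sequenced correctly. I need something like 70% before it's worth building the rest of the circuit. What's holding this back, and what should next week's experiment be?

My best bet is timing. With everything transfected together, GFP accumulates before dCas9-KRAB is ready, and its half-life of about a day keeps it there at 48 hours. Next, your live singlet gate includes cells missing a component, which dilutes the effect. Too many copies of a strong reporter come third, and I'd only blame the guides after those.

Next week, I'd test these together:

1. Give the repressor a head start. Per 24-well, transfect about 300 ng dCas9-KRAB and 150 ng guide plasmid, then deliver the reporter 24 to 48 hours later and read a day after that. Run simultaneous transfection alongside, reading at 72 to 96 hours.

2. Mark both deliveries, for example with BFP on dCas9-KRAB and mCherry mixed with the reporter, using promoters your guides don't target. Gate on double positives and compare GFP at matched mCherry levels. Don't gate on GFP, since that discards the best-repressed cells.

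3. Lower the reporter to 10 and 50 ng, making up the difference with empty vector.

4. Use the three guides pooled for these comparisons, and singly in the staggered, 10 ng condition. Give each condition its own nontargeting control.

5. Include a validated guide against an endogenous surface protein such as CD81, and stain at four to five days to check the machinery independently.

If gating, staggering or less reporter gets you near 70%, carry on building. If only the endogenous control works, redesign the guides, aiming from about 50 bases upstream to 300 downstream of the actual transcription start, ideally within the first 100 downstream. If that control fails too, check dCas9-KRAB expression by western blot and confirm that the guide scaffold matches your Cas9.

Should repression stall around 50%, move to the stronger ZIM3 KRAB domain and a low-copy integrated reporter in a stable dCas9 line, reading after about a week. KRAB works through chromatin, so transient plasmids can understate what an integrated circuit would achieve.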